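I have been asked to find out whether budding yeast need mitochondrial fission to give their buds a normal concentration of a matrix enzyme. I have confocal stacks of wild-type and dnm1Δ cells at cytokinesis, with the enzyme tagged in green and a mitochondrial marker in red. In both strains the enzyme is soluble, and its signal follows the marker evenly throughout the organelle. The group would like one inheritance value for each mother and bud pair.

My first thought is to normalize to inherited mitochondrial volume and compare the two strains. Could the shape of the mutant's mitochondria spoil that?

It would if I were counting matrix aggregates. Without Dnm1, continued fusion builds nets, and aggregates cluster in them. This can hide a retention defect, and dividing by volume cannot repair it because the cargo is unevenly spread. For that question I would need dnm1Δ fzo1Δ, which stays tubular.

This enzyme, though, is soluble and follows the marker evenly in both strains. A net holds only the share that its volume predicts, so the ordinary correction works and the strains I have will do.

I will subtract background, segment the mitochondria in the red channel, and sum the green signal inside them. For each pair, I will divide the bud's fraction of the enzyme by its fraction of the mitochondrial volume. A value near one means proportional inheritance. Then I will compare genotypes across independent cultures, reporting inherited volume alongside the ratio.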